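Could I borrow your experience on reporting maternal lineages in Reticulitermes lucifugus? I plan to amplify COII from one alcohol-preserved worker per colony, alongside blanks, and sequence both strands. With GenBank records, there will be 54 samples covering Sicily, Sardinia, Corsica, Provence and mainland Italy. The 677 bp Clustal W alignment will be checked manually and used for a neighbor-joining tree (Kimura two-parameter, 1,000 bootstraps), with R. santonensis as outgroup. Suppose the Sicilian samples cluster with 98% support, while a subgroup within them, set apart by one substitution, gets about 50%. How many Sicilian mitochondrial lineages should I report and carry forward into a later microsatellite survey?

I'd report one Sicilian mitochondrial lineage and carry that one forward, noting the subgroup as haplotype variation within it.

My starting point is what the two support values measure. At 98%, the Sicilian cluster survives almost any resampling of your alignment, which generally takes several sites agreeing with one another. The subgroup rests on one site in 677, about 0.15% divergence, which is ordinary variation within a population. Any given site is left out of roughly 37% of bootstrap replicates, so a branch depending on it would usually reach only about 63% even without conflicting signal. Your 50% is about what I'd expect, and more replicates wouldn't improve it.

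Might that substitution be a sequencing error? If it is clear on both strands and turns up in separate colonies, it is very probably real. But I can't see the count changing either way. If it's wrong, the subgroup disappears, and if it's right, you have two haplotypes one mutation apart within the same lineage. One worker per colony is also reasonable here, since nestmates usually share their mitochondria.

So I'd describe a single well-supported Sicilian lineage, give the 98% value, and list the variant position and the colonies carrying it in a haplotype table. For the microsatellites, sample colonies across the island as one maternal lineage, including both haplotypes, and let those markers show whether there is finer population structure.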